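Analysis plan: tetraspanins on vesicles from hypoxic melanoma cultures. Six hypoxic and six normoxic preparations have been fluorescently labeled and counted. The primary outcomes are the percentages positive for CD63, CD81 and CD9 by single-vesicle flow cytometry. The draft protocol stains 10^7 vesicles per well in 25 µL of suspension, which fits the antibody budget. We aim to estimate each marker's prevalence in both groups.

Before comparing groups, we will qualify each antibody on pooled material from each group. We will cross 25 and 100 µL reactions with 2.5–10 million vesicles and 2.5–20 µg/mL antibody, using concentration-matched isotype gates. Titration alone is insufficient because low volume can depress CD63 positivity around fourfold, even with doubled antibody, while leaving CD81 and CD9 intact. We will select the least expensive condition at which added volume, reduced input and added antibody all fail to increase positivity. If values are still rising at the limits tested, we will report them as lower bounds.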